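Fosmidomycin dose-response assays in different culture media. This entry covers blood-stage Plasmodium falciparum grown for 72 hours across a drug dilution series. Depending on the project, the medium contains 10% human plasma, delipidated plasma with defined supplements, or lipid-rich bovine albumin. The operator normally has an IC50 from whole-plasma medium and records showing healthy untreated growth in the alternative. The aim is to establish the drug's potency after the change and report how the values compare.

Plan for the IC50 to fall roughly threefold after delipidation. Even 10% plasma contains enough salvageable lipid, probably geranylgeraniol, to support protein prenylation while fosmidomycin inhibits isoprenoid synthesis. Untreated parasites do not need this supply, so healthy growth cannot show that media are equivalent. The drug's low protein binding offers no assurance either.

1. Prepare whole and delipidated portions from each donor. Differences between donors can otherwise hide the shift.
2. Remove the extraction solvent by dialysis, then add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium. These support growth but cannot stand in for prenols.
3. Set the middle of the new series at one third of the whole-plasma IC50. Pilot twofold steps to sixteenfold above and below it, and adjust until both plateaus are visible, because the fit needs both.
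4. Run the paired media together to limit daily variation. Calculate R = IC50(whole)/IC50(delipidated) for each donor and report exp(mean(ln R)), because the shift is multiplicative.
5. Confirm salvage in an arm containing 5 µM geranylgeraniol. Extend its doses upward, since the IC50 can rise more than tenfold. This supplement is a sufficient dose, and much less may still protect.
6. Include a prenol kinase knockout if you have one. Extend its doses well downward, allowing for about tenfold greater sensitivity in plasma. It should show no rescue and little response to delipidation. An equal shift in both lines points to another cause, such as solvent.
7. Name the lipid source beside every IC50, and label none of these media salvage-free. Lipid-rich albumin contains geranylgeraniol, while incomplete extraction or red cells may sustain salvage after delipidation.

The threefold figure rests on limited evidence, so let your own paired ratios replace it. Do not extend it to other drugs or to treatment in patients.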